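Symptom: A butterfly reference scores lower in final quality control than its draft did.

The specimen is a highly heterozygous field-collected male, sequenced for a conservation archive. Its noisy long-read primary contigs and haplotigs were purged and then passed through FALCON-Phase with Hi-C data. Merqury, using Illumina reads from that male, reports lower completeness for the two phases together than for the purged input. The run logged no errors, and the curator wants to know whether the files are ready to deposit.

Sequence unique to one haplotype cannot align to the other. When it lies at a haplotig's end, FALCON-Phase clips it off, and the losses can reach tens of megabases. Suspect this if missing k-mers have accumulated at half the homozygous depth and unplaced haplotigs do not explain them. Before depositing, alter placement to report every placed haplotig from zero to its complete length, anchored by the existing alignment. Redo mincing and phasing, then confirm that completeness approaches the input's. Supply unzip-style files for haplotype comparisons, as pseudohaplotypes substitute primary sequence for absent haplotigs.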